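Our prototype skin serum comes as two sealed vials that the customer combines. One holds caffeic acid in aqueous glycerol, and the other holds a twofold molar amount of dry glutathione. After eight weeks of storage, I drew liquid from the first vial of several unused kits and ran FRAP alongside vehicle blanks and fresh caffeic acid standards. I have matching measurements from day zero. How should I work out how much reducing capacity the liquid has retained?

A small thiol inflates a phenol's FRAP response only when both are present in the assayed solution. In that case a twofold excess can double the signal or worse, however weakly the thiol responds by itself. Your glutathione stayed sealed in its own vial, so it cannot have affected these readings, and the ordinary calculation is correct.

Subtract the vehicle blank from each sample, convert to caffeic acid equivalents with that day's standard curve, and multiply by the dilution factor. Percentage retention is then 100 × the week-eight mean/the day-zero mean. Report the variation between kits, and confirm that both runs used the same reading time and temperature and stayed within the linear range. You need neither a masking agent nor a correction factor.

Describe the result as retained reducing capacity of the liquid, since some breakdown products of caffeic acid may also reduce iron. If you later want the total capacity of the combined serum, use the copper-based CUPRAC assay, where phenol and thiol responses add up closely.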